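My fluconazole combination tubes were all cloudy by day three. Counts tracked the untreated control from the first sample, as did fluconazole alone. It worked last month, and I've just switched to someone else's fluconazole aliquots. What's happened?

The new aliquots are probably too dilute or inactive, since fluconazole alone should slow growth within several hours. In order of likelihood:

1. The stock isn't the concentration you assumed. Check its units and solvent with the owner, then recalculate.
2. The drug precipitated or was made up wrongly. Prepare fresh stock at 10 mg/ml in DMSO.
3. The culture is resistant or mixed. Restreak from the freezer onto chromogenic agar.

To distinguish these, run 24-hour MICs (0.125 to 64 µg/ml in RPMI) with borrowed and fresh stocks. Susceptible C. albicans usually shows 50% inhibition at 1 µg/ml or less. If only fresh stock works, discard the aliquots. If neither works, try a reference strain and new powder. Meanwhile, repeat with fresh drug and cells.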